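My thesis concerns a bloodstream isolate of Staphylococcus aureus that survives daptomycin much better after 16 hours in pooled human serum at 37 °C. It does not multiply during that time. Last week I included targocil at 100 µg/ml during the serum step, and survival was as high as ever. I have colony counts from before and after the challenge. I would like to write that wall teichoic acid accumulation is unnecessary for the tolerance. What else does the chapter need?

It needs evidence that you prevented the accumulation. Serum can roughly double wall teichoic acid (WTA) and triple its D-alanine, and targocil can leave D-alanylated WTA elevated at doses even higher than yours. Its strength against growing broth cultures does not carry over reliably to these cells. Your conclusion may be right, but the present experiment cannot establish it.

Repeat the incubation with inhibitors of TarO, which starts the pathway, alongside targocil, which acts at export. Give one culture tarocin A1 at 64 µg/ml and another tunicamycin at 128 µg/ml from beginning to end. Their agreement matters because tunicamycin may also inhibit peptidoglycan synthesis. Prepare a drug-free serum culture and an exponential broth culture, and draw all serum from a single batch. Count colonies before and after incubation to make sure the inhibitors are not killing the cells.

Now comes the decisive measurement. Take the same number of cells from each culture and extract the WTA. Quantify polymer by native polyacrylamide electrophoresis and alcian blue staining, then determine D-alanine enzymatically in the same extracts. For each, work out:

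Fraction of rise remaining = (inhibitor − broth)/(serum − broth).

You want values close to zero. Anything substantially higher calls for a different dose or inhibitor before you interpret survival. The TarO inhibitors' advantage is unexplained and has been established in just one strain background, so your isolate needs its own validation.

With the block confirmed, challenge all groups with daptomycin in serum, broth-grown cells included, to equalize protein binding. Also measure peptidoglycan by dry weight or fluorescent D-amino acid incorporation, since its accumulation can itself protect cells.

If tolerance persists under both TarO inhibitors, you can write that the increase in WTA is not required. Keep the claim to the increase, because the cells still carry the polymer they brought from broth.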